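A worm biologist would naturally assume that when neurons release a fluorescent peptide, the scavenger cells that collect it will brighten. Yet stimulated neurons can dim while the scavengers look unchanged, probably in part because other neurons supply the same peptide all the time.

A fly geneticist might likewise read a fivefold protein increase in ground-up tissue as fivefold in every cell. If only a quarter of the cells respond, their increase is really seventeenfold. Both measurements blend a few strongly changed contributors with many unchanged ones.

**Exercise**

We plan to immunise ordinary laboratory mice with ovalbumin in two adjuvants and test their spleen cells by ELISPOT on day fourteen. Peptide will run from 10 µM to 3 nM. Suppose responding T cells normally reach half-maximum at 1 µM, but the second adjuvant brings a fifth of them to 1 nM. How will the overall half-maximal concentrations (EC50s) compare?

**Solution**

The sensitive fifth matches the stimulated neurons or responding fly cells, and the other four-fifths dilute its effect. It supplies 20 of the 50 percentage points needed for half-maximum. The majority supplies the other 30 at about 0.6 µM. A thousandfold change in some cells thus appears as less than twofold overall, easily dismissed as variation between mice.

In a polyclonal response, a high-avidity minority shows chiefly as a low-dose tail. Whether fresh spleen contains enough such cells to detect is uncertain, so pilot the cell number until a few percent of the maximal response is countable. Titrate to about 10 pM, and compare the lowest doses giving at least twice background. Accept an avidity difference only if backgrounds are comparable and the tail persists with each mouse's curve scaled to its maximum.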